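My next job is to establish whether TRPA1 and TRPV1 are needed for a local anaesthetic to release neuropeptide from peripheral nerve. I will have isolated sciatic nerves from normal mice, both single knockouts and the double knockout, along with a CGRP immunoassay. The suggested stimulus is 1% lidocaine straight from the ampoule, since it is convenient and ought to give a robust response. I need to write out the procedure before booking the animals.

The ampoule holds roughly 35 mM lidocaine, which is too much for this question. At 30 mM, normal nerves already release less CGRP than at 10 mM, while knockouts release more, so even the double knockout passes for normal. I could do everything else carefully and still conclude that neither channel matters.

At 10 mM, I get the larger wild-type signal and a clear contrast. Removing either channel costs about nine-tenths of the release, and removing both abolishes it.

I will therefore weigh out lidocaine hydrochloride, at 2.89 mg/mL for the monohydrate or 2.71 mg/mL for the anhydrous salt, and make it up in synthetic interstitial fluid at pH 7.4. Each nerve will have a baseline collection followed by one five-minute stimulation at 32°C, and I will subtract the first value from the second.

A few normal and double-knockout nerves should go first. Unless strong release nearly vanishes in the knockouts, I will recalibrate the concentration before proceeding. The ampoules stay in the cupboard, and the protocol will specify 10 mM.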